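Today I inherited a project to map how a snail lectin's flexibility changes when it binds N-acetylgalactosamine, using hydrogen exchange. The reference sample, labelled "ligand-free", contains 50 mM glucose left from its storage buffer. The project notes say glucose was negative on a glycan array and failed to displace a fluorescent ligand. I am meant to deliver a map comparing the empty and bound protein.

My map needs an empty reference, and neither test establishes that. A second site burying glucose's anomeric hydroxyl would reject array glycosides and leave the fluorescent ligand undisturbed, even with affinity matching the main site's. So I will first dialyse the lectin and measure free glucose binding by titration calorimetry, with N-acetylgalactosamine as the positive control, trying two temperatures if glucose looks silent. Occupancy is [glucose]/(Kd + [glucose]), so a dissociation constant of a few millimolar would make that site over 90% full. If glucose binds, I need sugar-free starting material.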